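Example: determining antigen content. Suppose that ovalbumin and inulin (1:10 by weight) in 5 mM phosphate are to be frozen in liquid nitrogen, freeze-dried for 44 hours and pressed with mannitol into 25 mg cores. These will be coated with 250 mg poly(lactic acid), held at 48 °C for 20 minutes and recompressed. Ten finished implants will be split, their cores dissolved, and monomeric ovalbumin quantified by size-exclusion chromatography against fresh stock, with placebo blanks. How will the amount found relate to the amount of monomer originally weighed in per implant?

The main way to lose monomer here would be aggregation during freezing, drying or heating. However, a tenfold excess of inulin traps the protein in a protective glass, while rapid freezing and dilute buffer limit the effect of phosphate pH shifts. Ovalbumin unfolds at roughly 75 to 80 °C in solution and is more stable dry, so 20 minutes at 48 °C should do very little. The inulin would have to absorb considerable moisture to soften at that temperature, which is unlikely with dry handling. Reaction with its few reducing ends should also be negligible over that time.

You could also leave core material on the polymer when splitting the implants. A 10% loss would require leaving 2.5 mg behind, which is unlikely if you soak both halves, since the core is soluble. Brief contact with solid poly(lactic acid) should bind little protein.

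I expect you to find nearly all the monomer weighed in, roughly 90 to 100%, with some scatter from blending and core weight. Compare monomer peak with monomer peak, because the fresh stock will already contain some dimer. Size exclusion does not by itself prove native folding, but these conditions give little reason to expect denatured antigen.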